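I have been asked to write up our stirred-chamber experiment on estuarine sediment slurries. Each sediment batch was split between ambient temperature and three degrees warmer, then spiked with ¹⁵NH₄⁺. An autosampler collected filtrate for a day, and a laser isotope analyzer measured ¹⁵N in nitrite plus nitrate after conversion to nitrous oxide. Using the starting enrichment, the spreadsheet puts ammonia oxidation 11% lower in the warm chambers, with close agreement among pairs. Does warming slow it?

I cannot say yet. Warming may release unlabeled ammonium faster, lowering its ¹⁵N fraction, F. Apparent rate ≈ true rate × (time-averaged F / initial F), so unequal dilution could explain the whole 11%. Every pair would share that bias, and the traces would still look straight.

I will measure F through time at both temperatures and divide ¹⁵N accumulation rates by its average. Failing that, I need parallel ¹⁵NO₂⁻ chambers, where unlabeled nitrite production measures oxidation independently. Until then, I will report apparent rates without claiming inhibition.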